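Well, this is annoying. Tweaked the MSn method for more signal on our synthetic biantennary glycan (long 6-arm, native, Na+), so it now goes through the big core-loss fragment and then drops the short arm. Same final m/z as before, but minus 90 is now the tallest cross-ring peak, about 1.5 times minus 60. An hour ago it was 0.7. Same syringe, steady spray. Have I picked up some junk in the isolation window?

Probably not. That's what a pure long 6-arm should give by your new route, because the pattern depends on which cleavage came last. Losses of 60, 90 and 120 run about 5:3.5:1 when the core leaves last, but about 4:6:1 when the 3-arm leaves the branching mannose last. Those match your 0.7 and 1.5. To call a 3-linkage, minus 90 should be at least five times each of the other two.

Exact ratios may vary by instrument, so rerun the old method on the same syringe, matching the final isolation width, collision energy, activation q and time. If 0.7 returns, it's the route. If it only returns with the old settings, suspect activation or isolation. If neither restores it, narrow the window to about 1 m/z and run a blank to check for junk.

Once that checks out, keep the new route for its signal. Use the original as a cross-check, with longer fill times or more averaging if needed. Only compare ratios with references acquired by the same route.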